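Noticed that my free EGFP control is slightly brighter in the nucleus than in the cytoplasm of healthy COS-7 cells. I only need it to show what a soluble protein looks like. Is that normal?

Yes, that's normal. At about 27 kDa, EGFP diffuses through nuclear pores, and the nucleus often looks a little brighter because organelles exclude it from part of the cytoplasm. COS-7 cells are also thickest at the nucleus and very thin at the edges, which adds to the effect.

Your control is fine to use. Pick moderately expressing cells, avoid saturation, and use the same optical settings and focal height as for your test protein. A smooth fill with dimmer nucleoli and no membrane rim is just what a soluble protein should show.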